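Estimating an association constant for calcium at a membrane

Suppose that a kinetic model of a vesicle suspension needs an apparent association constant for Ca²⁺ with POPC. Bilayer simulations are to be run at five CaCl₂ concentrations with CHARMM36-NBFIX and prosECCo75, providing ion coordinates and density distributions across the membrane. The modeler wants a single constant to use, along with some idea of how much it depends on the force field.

An association constant inherits any error in the amount called bound. Integrating the interfacial part of a density profile counts every ion at that depth, attached or otherwise. On POPC, these force fields have only slightly different profiles, yet NBFIX binds far fewer ions. Constants derived from the profiles would therefore suggest an agreement that does not exist. Obtain the bound amount from contacts instead.

1. Select all phosphate and carbonyl oxygens. In each equilibrated frame, count the calcium ions within 0.325 nm of any of them. This distance is the first minimum of the calcium–oxygen radial distribution function. An ion touching several oxygens counts once.
2. Verify that ions bind and unbind many times. Both models allow exchange on POPC, but a steady count alone does not demonstrate equilibrium.
3. Divide the average count by the number of lipids in both leaflets to obtain r.
4. Measure the bulk concentration, c, far from the bilayer. A number density in ions per nm³ divided by 0.602 gives mol/L. The amount of salt originally added is no substitute, since binding removes ions from solution.
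5. Plot r against c for each model. Where the plot is linear at low concentration, its slope is the apparent constant, K = r/c. If it bends within the range of interest, supply the kinetic model with the curve itself.
6. Calculate the change in the headgroup α C–H order parameter from a salt-free run, and compare it with NMR at the same bulk concentration. NBFIX responds too weakly, while prosECCo75 comes closer.

Expect a substantially smaller constant from NBFIX. prosECCo75 lies slightly below the experimental binding isotherm, and NBFIX lies further below, so averaging the two only moves the estimate away from experiment. Use the contact-based prosECCo75 value as a slight underestimate, and report the NBFIX value separately to show the dependence on force field.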